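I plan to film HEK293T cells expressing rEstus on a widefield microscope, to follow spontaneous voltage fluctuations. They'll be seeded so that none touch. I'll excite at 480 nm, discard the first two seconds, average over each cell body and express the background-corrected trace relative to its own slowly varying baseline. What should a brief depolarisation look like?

Photoswitching is the usual worry, but it settles in about a second, within the stretch you discard.

Averaging a cell body does pool light from several places, and a pooled signal can mislead when all of it is attributed to one. With this sensor, internal compartments can add voltage-insensitive light, making whole-cell 480/400 nm ratios read too depolarised. That is why absolute voltages are measured on membrane pixels alone. However, the error enters through the 400 nm denominator, and those compartments are nearly invisible at 480 nm. You use only 480 nm, and want only relative changes. Your cells also have no neighbours whose membranes could stray into a region.

Expect a brief depolarisation to appear as a dip that returns to baseline, and a hyperpolarisation as a rise. Keep your cell-body regions, and report the traces as fractional changes in fluorescence.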